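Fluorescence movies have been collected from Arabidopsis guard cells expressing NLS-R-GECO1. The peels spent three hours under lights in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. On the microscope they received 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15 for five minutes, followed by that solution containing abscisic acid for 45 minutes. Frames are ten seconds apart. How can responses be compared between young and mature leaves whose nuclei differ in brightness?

Normalize each nucleus to the mean of its 30 baseline frames, as usual. The reason follows from how the signal arises.

Background-corrected fluorescence is approximately F(t) = a × g(t), where a reflects sensor abundance and optics, and g depends on nuclear calcium. A resting nucleus gives F₀ = a × g₀. Therefore:

y = (F − F₀)/F₀ = g(t)/g₀ − 1.

The brightness factor cancels, leaving change relative to rest.

This requires the baseline to represent rest. When peels are imaged in opening buffer, its 20 µM CaCl₂ can provoke nuclear fluctuations, raising F₀ and contributing extra peaks. Here, calcium was supplied only during opening. Neither solution on the microscope contained added calcium, so that cause is absent and the existing movies can be used.

A transient appears as a rise and fall in y, so count excursions of at least 0.5, provided this exceeds the noise. Because their shapes vary, also integrate by adding (y₁ + y₂)(t₂ − t₁)/2 across successive frames. Compare both measures between leaf ages.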